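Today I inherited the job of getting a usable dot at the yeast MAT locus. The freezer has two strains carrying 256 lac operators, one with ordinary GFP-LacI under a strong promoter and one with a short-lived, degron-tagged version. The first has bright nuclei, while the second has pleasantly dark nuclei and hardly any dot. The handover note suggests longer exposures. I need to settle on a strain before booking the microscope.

First I will put the stable protein under a weak promoter. The degron probably empties the array as it clears the background, because destroying bound LacI adds an off-rate: Kd,app = (koff + kdeg)/kon. That can cost over tenfold in brightness at equal free concentration. With background shot noise dominating, recovering tenfold would take roughly a hundred times the exposure.

While cloning, I will place GFP at the C-terminus and use symmetric operators, each worth severalfold below saturation.

Then I will image a range of expression levels at fixed settings, subtract autofluorescence using unlabelled cells, and plot background-subtracted spot intensity against a surrounding nuclear ring. Taking the plateau as 512 molecules gives C = 512 × (ring/plateau)/(ring area × depth of field × Avogadro's number). I will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) and keep the lowest expression near saturation.

The turnover explanation is not airtight, since the degron could obstruct binding directly. I will measure its penalty at matched background instead of trusting a half-life calculation.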